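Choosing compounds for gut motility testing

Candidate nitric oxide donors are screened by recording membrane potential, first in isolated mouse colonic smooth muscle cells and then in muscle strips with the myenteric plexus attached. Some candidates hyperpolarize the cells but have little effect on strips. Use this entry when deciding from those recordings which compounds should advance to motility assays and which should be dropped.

1. Postpone rejecting these candidates. Enteric neurons release nitric oxide, which could already saturate the response and make a good donor look inactive.

2. Incubate strips with a synthase inhibitor, such as L-NAME, or time-matched vehicle. Inhibition lowers the native supply while leaving its targets functional.

3. Repeat the original dose, since donors bypass the enzyme. Compare voltage changes (after minus before) between groups, extending incubation until any recovery plateaus.

4. Decide afterward. Recovery suggests an active compound masked by native supply, whose usefulness depends on that supply being low in the intended application.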